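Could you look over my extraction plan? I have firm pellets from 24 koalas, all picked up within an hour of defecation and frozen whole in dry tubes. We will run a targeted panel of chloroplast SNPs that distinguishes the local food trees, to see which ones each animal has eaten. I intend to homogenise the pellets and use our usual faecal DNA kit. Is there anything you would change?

An animal's own cells lie mainly on the surface of its pellets. When those cells are the target, freezing and later shaving can lose most loci, so fresh pellets are better shaken in lysis buffer first. Your panel reads plant DNA, which is in leaf fragments throughout the pellet. Freezing whole and homogenising suits that target, so go ahead.

1. Keep the pellets frozen until processing, and avoid repeated thawing.
2. Remove adhering litter with clean tools, since it could be mistaken for food.
3. Homogenise each sample thoroughly and weigh out the amount the kit specifies.
4. Extract as usual, including bead beating and inhibitor removal, with a blank in each batch.
5. Run reference leaves from the local trees alongside the samples to confirm that the panel separates them.
6. Repeat a subset from separate portions of homogenate to check that detections agree.

Report which trees you detect for each koala. Treat read proportions cautiously, because digestibility and chloroplast copy number vary among leaves.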